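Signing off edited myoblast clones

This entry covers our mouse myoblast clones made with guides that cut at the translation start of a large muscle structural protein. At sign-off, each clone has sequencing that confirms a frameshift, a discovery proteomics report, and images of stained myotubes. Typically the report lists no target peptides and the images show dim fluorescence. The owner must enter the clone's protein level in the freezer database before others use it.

Cells frameshifted at the start codon can still make up to about one tenth of the normal protein, even when proteomics finds none. This figure has a narrow basis in one protein, so assess every clone.

1. Run qRT-PCR, because surviving mRNA may still be translated.
2. Map the epitopes encoded after the next in-frame ATG. Do this however many out-of-frame ATGs intervene, since they do not reliably block expression.
3. Check localization with two or more antibodies, because agreement favors real protein.
4. Obtain an independent whole-gene deletion. Confirm the locus structure and absence of transcript, as attempted deletions can rearrange instead.
5. Stain parent, clone and deletion in one session, and add long exposures of mature myotubes. This step matters most, because the deletion shows what zero looks like.
6. Record (clone − deletion)/(parent − deletion) from unsaturated mean intensities. Enter "background only" when clone and deletion agree across replicates. Using the clone itself as zero would conceal any remainder.
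7. If the deletion is unavailable, subtract a no-primary control and enter "strongly reduced, residual protein possible," so that nobody takes normal myotube formation as proof that the protein is unneeded.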